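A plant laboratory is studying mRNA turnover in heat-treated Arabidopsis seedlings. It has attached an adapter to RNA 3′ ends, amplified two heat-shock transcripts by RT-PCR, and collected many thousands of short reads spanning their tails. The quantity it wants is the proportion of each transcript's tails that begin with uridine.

Let p be that proportion. Suppose U-starting molecules pass through ligation, reverse transcription and PCR w times as efficiently as the rest. Even with perfect base calling and trimming, their expected share of reads is

q = wp / (wp + 1 − p).

Simply counting bases assumes w = 1. Extra reads sharpen q but leave one equation with two unknowns, so reanalysis cannot recover p. Miscalls and leftover UTR add further unknowns. In practice, amplicon U can rival A where other methods find little.

A second measurement must therefore have different biases. Prepare ribodepleted RNA-seq from the same seedlings without adapter-anchored, gene-specific PCR. Check junctions against the genome, then calculate U count divided by tails reaching each position in both libraries. A few dozen junction reads per transcript distinguish half from a few percent.

Report counts, compare presence, frequency and position separately, and interpret only what agrees. Label the remainder possibly technical. Do not solve for w as a correction, because neither method is ground truth, and the sparse evidence has not established selective recovery as the cause.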